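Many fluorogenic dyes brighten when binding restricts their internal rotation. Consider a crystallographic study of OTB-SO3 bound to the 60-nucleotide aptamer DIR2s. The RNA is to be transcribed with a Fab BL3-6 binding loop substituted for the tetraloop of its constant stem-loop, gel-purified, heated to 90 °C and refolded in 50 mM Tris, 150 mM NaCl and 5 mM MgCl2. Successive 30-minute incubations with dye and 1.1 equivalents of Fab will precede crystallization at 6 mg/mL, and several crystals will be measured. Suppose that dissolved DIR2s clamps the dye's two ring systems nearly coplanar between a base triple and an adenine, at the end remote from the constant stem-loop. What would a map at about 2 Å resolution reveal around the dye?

I'll follow the RNA and dye into the crystal. Gel purification leaves truncated transcripts behind, and refolding with magnesium should give mostly native aptamer, with misfolded molecules and aggregates tending to be excluded during crystal growth. The dye arrives after heating, so it escapes that step, then partitions between pocket, solution and surfaces.

Could too little remain bound? At 6 mg/mL, I estimate roughly 90 µM complex, or 300 µM if that mass means RNA alone. Free dye can be lost during concentration or into cryoprotectant, but with at least stoichiometric dye, substantial emptying in the drop would need a dissociation constant of tens of micromolar or worse, unusually weak for a fluorogenic aptamer.

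Could the graft or Fab reshape the site? The replacement loop caps a retained stem at the opposite end, so a disturbance would have to propagate through the whole fold. That seems unlikely. Lattice neighbors could touch the exposed pocket, but would more readily stack against it than dismantle it. The final map averages the ordered molecules, so free dye disappears into solvent and mobile groups fade.

I therefore expect clear, flat density for both dye ring systems, nearly coplanar across the methine bridge, with the base triple on one face and the adenine on the other at roughly 3.4 Å stacking distances. The heavier sulfur should help distinguish benzothiazole from benzoxazole, while the flexible sulfonate linker may be less well defined. The map should reproduce the solution clamp, consistent with brightening through restricted rotation.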